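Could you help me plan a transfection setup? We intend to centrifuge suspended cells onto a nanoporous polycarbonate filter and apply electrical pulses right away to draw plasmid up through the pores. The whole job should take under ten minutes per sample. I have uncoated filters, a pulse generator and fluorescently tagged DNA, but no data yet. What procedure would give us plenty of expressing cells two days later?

Settle the filter's surface before anything else. Centrifugation puts cells over the pores, but it does not guarantee a seal. With so little contact time, uncoated polycarbonate can deliver almost nothing even with good pulses, and polyvinylpyrrolidone (PVP) or fibronectin may do no better. Alumina can improve delivery dramatically, probably because cells grip it quickly and less current leaks around them.

1. Choose filters with 200 nm pores and about 0.6% porosity. Pores of 300 nm tend to kill more cells, while sparser pores reach fewer.
2. Have about 12 nm of alumina applied by atomic layer deposition at 90 °C. This is the step that matters most.
3. Estimate pores per cell as porosity fraction × (cell diameter / pore diameter)². A 10 µm cell covers about 15.
4. Load about 2,700 cells/mm² and centrifuge at 200g for one minute.
5. Rest the filter on 0.2 mg/ml tagged plasmid in water, with electrodes 0.5 mm apart. Begin with two 40-second trains of 28 V, 200 µs pulses at 40 Hz.
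6. Run your uncoated filters alongside, with alumina as the positive control and the same wait between spinning and pulsing. Include untreated cells and cells pulsed without DNA.
7. Read the tag immediately. If uptake is weak, inspect spare filters over several hours before increasing the voltage. Cells that cluster instead of spreading singly are probably adhering poorly.
8. Reseed a known number, then measure expression and absolute cell number at 48 hours. A viability stain cannot see cells that have washed away.
9. If numbers drop only with DNA, try less plasmid, accepting that more cells may go untransfected.

This advice rests on INS-1 beta cells, and the sealing mechanism is an inference. Repeat your pilot on three separate days to learn what your own cells achieve.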